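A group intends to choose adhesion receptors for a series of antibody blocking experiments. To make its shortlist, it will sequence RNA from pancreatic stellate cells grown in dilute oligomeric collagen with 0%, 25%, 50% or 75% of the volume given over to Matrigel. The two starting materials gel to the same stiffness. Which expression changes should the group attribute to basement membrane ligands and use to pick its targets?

Begin with what produces an expression difference. As a rough accounting,

observed change = ligand contribution + stiffness contribution + structural contribution + noise.

The shortlist depends on the first term. The second can be set aside by design only if the gels containing the cells are equally stiff. Matching the starting materials does not secure this. With 0.9 mg/mL pig skin oligomeric collagen and similarly stiff, undiluted growth factor reduced Matrigel, the 50% and 75% blends are softer than pure collagen. A gene responding only to softness could thus appear to follow ligand dose. Other formulations need their own check.

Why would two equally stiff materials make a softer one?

The reason is unsettled. Mixing certainly lowers both concentrations, and that alone might explain it. Matrigel might also disrupt links between fibrils. Comparing each blend with collagen diluted equally in buffer would show what the extract does beyond dilution.

Either way, the stiffness difference has to be measured before sequencing. First fix the largest gap the comparison can bear, because a non-significant test cannot establish equality. Then, with one extract lot, measure the storage modulus, G′, of both pure materials and every blend, taking 50:50 first. Include 25%, where softening is not evident but a small loss remains possible. Gel triplicates on the rheometer for 30 minutes at the temperature used for the cultures, normally 37 °C, and read at 1 Hz and 1% strain.

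Next calculate each final concentration as stock concentration times volume fraction. For an overly soft blend, try a stronger collagen stock that restores the final collagen level, then remeasure, since it may still miss. Inspect fibril length and branching by confocal reflection, because the structural term can survive a stiffness match.

Build the shortlist from comparisons whose G′ values agree within the margin, noting any fibril differences. Report changes from the remaining comparisons as confounded by stiffness.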